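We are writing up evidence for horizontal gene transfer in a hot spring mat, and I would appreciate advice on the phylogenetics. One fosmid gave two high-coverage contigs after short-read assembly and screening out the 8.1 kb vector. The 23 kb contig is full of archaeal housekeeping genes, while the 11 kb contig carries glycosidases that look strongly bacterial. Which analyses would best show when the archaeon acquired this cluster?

Your claim depends on both contigs coming from one chromosome, so test that before building trees. An archaeal fragment and a bacterial fragment can be cloned into the same circle with two vector copies between them. Those copies become one in a short-read assembly and then vanish during screening. With your 34 kb of insert, that circle would be about 50 kb, still small enough for lambda packaging. Trees would show bacterial ancestry under either explanation.

Start with fosmid DNA from a freshly restreaked colony. Put your main effort into a long-read assembly that retains the vector, and insist on reads covering each entire backbone plus unique sequence on both sides. Verify it with an enzyme that cuts only once per backbone and never in the cloned DNA. You should see one fragment of about 42 kb for a single insert, or two totaling about 50 kb for a double construct.

Proceed to dating the transfer only if the contigs meet without vector. If they are separate inserts, classify each independently, as this clone then offers no evidence of transfer between them. Meanwhile, write that their linkage in the source DNA is unknown.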